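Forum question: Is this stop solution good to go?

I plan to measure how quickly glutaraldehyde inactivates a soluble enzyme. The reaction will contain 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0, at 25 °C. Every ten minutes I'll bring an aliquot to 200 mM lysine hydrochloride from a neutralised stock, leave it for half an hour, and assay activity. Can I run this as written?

Best answer: You're relying on a big excess without having compared a smaller one. Forcing a step often helps only up to a point, after which it creates conditions that work against it. Some peptides, for example, polymerise worse under light when acid forces them to assemble more strongly, probably because they pack unsuitably.

Your forcing agent is lysine. If it acts slowly, the enzyme keeps being attacked after each nominal stop, and you'll credit too much damage to short exposures.

Specifically, raising lysine hydrochloride also raises salt, which appears to hold the reaction back. At your glutaraldehyde concentration, colour forms quickest near 50 mM, while even 20 mM outpaces 200 mM.

Do a pilot at 20, 50, 100, 150 and 200 mM, and include 50 mM plus 150 mM NaCl. Slowing in that tube would implicate salt. Rank doses by five-minute readings at 437 nm over half an hour, keeping the 24-hour endpoint as a separate measure. Colour only approximates aldehyde capture, so check residual aldehyde too. Even the best dose won't stop things instantly, so desalt each aliquot after a fixed quench and confirm that its activity then stays constant.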